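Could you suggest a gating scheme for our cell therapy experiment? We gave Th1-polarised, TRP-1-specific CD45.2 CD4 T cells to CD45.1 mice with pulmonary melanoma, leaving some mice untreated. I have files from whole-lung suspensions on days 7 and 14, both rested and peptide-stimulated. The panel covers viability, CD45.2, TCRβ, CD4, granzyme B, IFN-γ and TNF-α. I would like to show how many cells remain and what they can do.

Most people would begin by drawing a CD4 gate. Even by day 7, however, many lung donors may lack CD4, and those cells tend to kill better and co-produce cytokines less. Excluding them makes your product look scarcer, less cytotoxic and more polyfunctional than it is.

Instead, take all live CD45.2-positive singlets, with the cutoff set on your untreated lungs. Calculate overall numbers and function there. Next separate them by CD4, reading subset sizes from rested samples because stimulation can reduce staining. Present total and subset results for each day.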